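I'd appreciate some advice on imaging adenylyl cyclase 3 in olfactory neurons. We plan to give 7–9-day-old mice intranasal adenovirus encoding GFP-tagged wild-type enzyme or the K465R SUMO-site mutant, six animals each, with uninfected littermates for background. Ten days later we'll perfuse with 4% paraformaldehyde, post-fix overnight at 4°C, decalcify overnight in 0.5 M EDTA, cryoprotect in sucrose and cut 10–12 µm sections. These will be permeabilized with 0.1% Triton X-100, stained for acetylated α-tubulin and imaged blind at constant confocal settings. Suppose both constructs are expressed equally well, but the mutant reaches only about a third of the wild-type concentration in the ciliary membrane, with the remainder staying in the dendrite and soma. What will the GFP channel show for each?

The main question is whether GFP fluorescence will still reflect the enzyme's distribution after processing. Paraformaldehyde can dim GFP somewhat, but it generally remains readily visible after overnight fixation, and EDTA at the usual near-neutral pH avoids the quenching caused by acid decalcification. Sucrose and cryosectioning preserve it well, and 0.1% Triton should remove little of a cross-linked membrane protein. Any modest loss applies to both constructs, so it should leave their ratio largely intact.

Adenovirus will transduce scattered cells, letting you follow individual neurons from soma to dendritic knob. Their cilia lie in a mat at the epithelial surface, marked by acetylated tubulin, and sections will often capture only part of each cilium. Endogenous enzyme is untagged and contributes no signal, while the uninfected littermates give you the autofluorescence to subtract. With unsaturated images at constant settings, the remaining intensity should scale roughly with tagged protein concentration.

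Wild-type neurons should therefore show bright GFP in cilia extending from the knob, overlapping the acetylated tubulin layer, with comparatively little in the dendrite and soma. K465R neurons should show fainter ciliary GFP, averaging roughly a third of the wild-type intensity after background subtraction, together with stronger fluorescence in the dendrite and soma. The mutant will look redistributed toward the cell body, with reduced but generally still detectable ciliary labelling, although its thinnest distal segments may fade into background.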